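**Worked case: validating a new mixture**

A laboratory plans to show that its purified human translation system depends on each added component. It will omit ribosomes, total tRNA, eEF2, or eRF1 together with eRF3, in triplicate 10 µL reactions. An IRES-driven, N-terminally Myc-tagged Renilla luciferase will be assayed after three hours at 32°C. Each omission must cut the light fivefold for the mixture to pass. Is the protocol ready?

Each test removes a part and records only the final output. Wherever another process can supply that output, the missing part seems less important than it is. A fungus lacking its sensor for fludioxonil, for example, still responds to very high doses, by a route that nobody has identified.

There is no substitute here for ribosomes, tRNA or eEF2. Given hours, however, a mismatched tRNA can probably decode an unattended stop codon, and the lengthened enzyme may still work. A sound mixture could fail validation.

The termination criterion needs changing, because omitting eRF1 and eRF3 can leave activity nearly intact. Not every laboratory finds this, so split each reaction between the luminometer and an anti-Myc blot. The eEF2 omission shows what lost synthesis looks like. In the release factor omission, search the whole lane for longer products, and digest an aliquot with RNase A. Accept a persistent upward shift as evidence of dependence, even if the light barely falls.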